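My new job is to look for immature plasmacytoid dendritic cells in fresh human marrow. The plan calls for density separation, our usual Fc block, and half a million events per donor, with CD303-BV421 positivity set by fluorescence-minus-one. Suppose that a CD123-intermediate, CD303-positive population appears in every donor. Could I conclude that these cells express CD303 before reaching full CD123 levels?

What bothers me is that the control takes away an entire object to test one of its qualities. Effects common to all such objects then look special, and do so reproducibly. Fly baits can beat water this way, since even a foodless agar drop attracts visitors.

My antibody is the droplet, and recognition of CD303 its supposed attraction. If these cells would take up any antibody, I'd be inventing a developmental stage.

CD34-derived cultures give me grounds for suspicion. Their CD123-intermediate cells can stain falsely for CD303, probably through CD64, despite conventional blocking. Adding human IgG alongside a commercial blocker nearly erases that staining, leaving CD123-high cells positive. Fresh marrow could differ, so I couldn't conclude either way yet.

I'll give a parallel aliquot IgG and TruStain FcX, beginning with 2.5 µL each in 50 µL for 15 minutes at room temperature, and stain it unwashed. If the intermediate signal collapses, I'll report those cells as CD303-negative. If it stays, I'll sort them and measure CD303 (CLEC4C) mRNA before believing it.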